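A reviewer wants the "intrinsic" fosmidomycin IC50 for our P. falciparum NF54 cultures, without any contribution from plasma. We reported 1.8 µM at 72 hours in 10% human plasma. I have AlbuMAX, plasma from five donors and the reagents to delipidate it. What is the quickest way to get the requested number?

Most people would switch to AlbuMAX and call the result intrinsic. However, lipid-rich albumin contains geranylgeraniol, which parasites can salvage to withstand fosmidomycin. The same compound probably explains why as little as 10% plasma is protective. Delipidation brings the IC50 down about threefold, yet also leaves some salvage.

Offer the reviewer a paired comparison. Extract half of each donor's plasma, dialyze it, and make up its medium with 6 µM cholesterol, 30 µM oleate and 30 µM palmitate. Dilute the drug twofold from 9.6 to about 0.04 µM, centered on 0.6 µM, and check both plateaus. Assay the untouched halves simultaneously. Report the geometric mean of IC50(whole)/IC50(delipidated), since the expected shift is only loosely established. Add a 5 µM geranylgeraniol arm at higher drug doses to demonstrate rescue.

To assess the remaining protection, borrow a prenol kinase knockout and its matched control if possible, and titrate well below your usual range. The knockout should show no rescue and barely respond to delipidation. Otherwise, state that both IC50 values depend on the medium.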